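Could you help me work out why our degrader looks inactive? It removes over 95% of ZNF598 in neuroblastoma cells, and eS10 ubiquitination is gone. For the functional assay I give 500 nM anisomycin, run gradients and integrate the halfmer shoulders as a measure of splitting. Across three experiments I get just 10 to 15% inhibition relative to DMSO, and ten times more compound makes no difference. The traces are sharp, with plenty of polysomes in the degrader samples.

Your degrader looks active, and the halfmer readout is the likely problem. Anisomycin produces halfmers even without ZNF598, possibly from stalled initiation complexes, so scoring them underestimates inhibition. With eS10 ubiquitination gone, more compound has little left to inhibit.

Rescore your traces for polysomes, 60S and 80S as fractions of total ribosomal area, keeping halfmers separate. ZNF598 drives the shift from polysomes into both 60S and 80S, so expect higher polysomes and lower 60S and 80S with the degrader.

To quantify this, run DMSO, degrader and knockout cells with and without anisomycin. For each measure, take Δ as treated minus untreated, then calculate percentage inhibition as 100 × (ΔDMSO − Δdegrader)/(ΔDMSO − Δknockout). Average those where the controls separate clearly. This score isn't validated for degraders, so check that the three agree and that untreated profiles match.

If the difference is small, measure collided ribosomes. Treat for 15 minutes, including about 100 µM anisomycin as a control that freezes ribosomes with few collisions. Digest equal RNA with micrococcal nuclease plus calcium, titrated so that untreated polysomes collapse to 80S, stop with EGTA and run 10 to 35% gradients. Expect more disome plus trisome area with the degrader at 500 nM. If stalling overwhelms rescue, try 100 to 200 nM, or follow clearance for 30 minutes after washout. ZNF598-independent clearance could limit the effect, so benchmark against the knockout or ASCC3 knockdown.

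The quickest independent check is a GFP-K(AAA)20-RFP stalling reporter alongside its no-stall control. Losing ZNF598 should raise the RFP:GFP ratio by flow cytometry. Add the degrader before expressing the reporter so that older protein doesn't mask the change.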